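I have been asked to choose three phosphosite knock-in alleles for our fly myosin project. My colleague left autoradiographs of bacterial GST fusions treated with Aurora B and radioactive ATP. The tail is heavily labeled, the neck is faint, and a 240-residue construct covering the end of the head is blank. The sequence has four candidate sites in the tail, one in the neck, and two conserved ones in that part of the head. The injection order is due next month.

I should test shorter pieces of the head before committing to any alleles. A partial head made in bacteria may misfold and hide a site that a smaller piece would present well. If I simply follow the film, I could spend all three alleles on the tail because it was the easiest part to express.

First I will put the predicted sites and their conservation on a structural model. For the head cluster, I will order one fragment of around 190 residues and one of about 120 nested inside it. Cutting into the fold is acceptable, preferably at loops, provided each site keeps its neighboring residues.

I will note how soluble each preparation is, remembering that a clean Coomassie band does not demonstrate folding. The reactions need INCENP with Aurora B, plus kinase-dead, GST-only, and no-substrate lanes. For each construct I will subtract background and divide by moles of substrate.

Repeatable, kinase-dependent labeling of any head piece keeps that region in play. If all are blank, I will trim further or move the ends, and shelve the region only once short, soluble versions have failed. Getting a different kinase to label the old construct would settle nothing about Aurora B. There is little evidence on how common these false negatives are, so I need the direct comparison.

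Conserved sites from every positive region then go on the allele shortlist, however dark the tail band is. I will verify the residues by alanine substitution or mass spectrometry and seek the phosphate on myosin from flies, since a small piece can expose something normally buried. Fragments can also lack a distant docking site, so folded, active full-length myosin would be preferable if I could get it.

Finally, I will test alanine and glutamate versions for rescue of the null. If both fail, that could mean either that phosphorylation must cycle or that I have damaged the head.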